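When does a negative result belong to the tool? Physiologists test light-driven pumps by making them in frog egg cells and recording current. Attaching even a small marker directly to one end can abolish that current, possibly by obstructing the pump or its journey to the surface. Observing a protein can disable it.

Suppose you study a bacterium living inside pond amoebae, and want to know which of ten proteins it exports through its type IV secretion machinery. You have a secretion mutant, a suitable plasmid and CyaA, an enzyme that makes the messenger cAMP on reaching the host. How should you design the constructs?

This measurement also requires altering the thing measured, and an attachment can block contacts that a protein needs. With CyaA as the marker and export as the current, a real substrate could appear to stay home. Unlike the pump, though, your protein gives no signal without its tag, so you must move the tag instead of removing it.

Export signals usually lie at the C-terminal end, yet in macrophage experiments some proteins travel efficiently only with CyaA attached there, and relatives can prefer opposite ends. Amoebae may be no different. Check by building all ten both ways, confirming expression, and seeking above-background cAMP that falls in the mutant. Treat a negative from just one orientation as undecided.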